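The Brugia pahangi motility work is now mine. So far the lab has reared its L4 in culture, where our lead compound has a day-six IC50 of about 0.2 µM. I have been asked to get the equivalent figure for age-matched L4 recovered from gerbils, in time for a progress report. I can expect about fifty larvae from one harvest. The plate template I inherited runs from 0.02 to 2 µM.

The template leaves only tenfold headroom, which could waste the harvest. In heartworm, cultured L4 stay motile while developing poorly, and host-reared ones can need upwards of a hundred times more moxidectin. That evidence is limited and concerns another species and drug, so I must measure our shift without assuming a multiplier.

My main change is to go up to 1,000 times the cultured value. I will use vehicle plus 0.2, 2, 6, 20, 60 and 200 µM, with seven larvae each. Beforehand I will look for precipitate in complete medium and lower the ceiling if necessary. The control gets the highest solvent level. Cultured larvae will run in parallel, and I will compare lengths and moults to see whether development differs in Brugia too.

I will fit day-six percentage immotile against nominal concentration C as bottom + (top − bottom) × C/(IC50 + C). If nothing reaches 50%, the report will say that the IC50 exceeds the highest usable dose. Without an upper plateau, I will label it approximate.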